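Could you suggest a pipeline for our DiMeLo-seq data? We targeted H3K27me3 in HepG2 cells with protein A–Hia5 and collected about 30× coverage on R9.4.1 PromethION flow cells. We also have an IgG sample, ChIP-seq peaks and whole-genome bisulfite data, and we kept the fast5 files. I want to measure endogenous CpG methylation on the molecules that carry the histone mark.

Your most important decision is to give CpG calling to Nanopolish or nanoHiMe. Megalodon's all-context model offers both modifications together, but the 6mA concentrated in your H3K27me3 domains would undermine its CpG accuracy. Hidden Markov models suffer very little, even with no explicit allowance for 6mA.

1. Prepare reads with standard high-accuracy Guppy and minimap2.
2. Use `nanopolish index` followed by `nanopolish call-methylation`. Count log-likelihood ratios of 1.5 or more as methylated and −1.5 or less as unmethylated. Compute fractions from those calls only.
3. Detect 6mA with nanoHiMe over roughly 50-bp windows.
4. Try cutoffs around a stringent log-likelihood ratio of 32. Choose one that preserves sensitivity while giving a good antibody-to-IgG ratio of positive-window fractions within your peaks.
5. Merge the two outputs on read identifier and position.

This advice rests on limited testing by nanoHiMe's developers, so use your bisulfite data to verify it. Examine correlations and mean signed differences within the domains and outside them, because a pooled figure can look reassuring despite local errors.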